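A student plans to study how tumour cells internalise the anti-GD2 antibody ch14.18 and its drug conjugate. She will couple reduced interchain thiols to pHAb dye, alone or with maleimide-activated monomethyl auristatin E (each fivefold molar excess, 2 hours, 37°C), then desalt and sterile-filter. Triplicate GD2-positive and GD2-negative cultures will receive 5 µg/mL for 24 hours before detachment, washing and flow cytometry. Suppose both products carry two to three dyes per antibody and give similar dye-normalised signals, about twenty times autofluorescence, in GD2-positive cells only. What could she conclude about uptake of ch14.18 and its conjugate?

pHAb is dim at neutral pH and bright in acid, so a strong signal from washed cells mainly reports antibody that has reached endosomes and lysosomes. The lack of signal in GD2-negative cells argues against nonspecific uptake of antibody or leftover dye.

Could coupling have damaged binding, making these products poor stand-ins for the original antibody? The interchain cysteines lie in the hinge and at the heavy-light chain junction, well away from the antigen-binding loops, and noncovalent contacts hold the chains together after reduction. A few attachments there are unlikely to alter recognition much. Serious damage would also be hard to reconcile with a GD2-dependent signal twenty times autofluorescence from both products. Because dye loading is similar and the signals are normalised, the comparison between them is fair.

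She can conclude that ch14.18 and its conjugate are both internalised into acidic compartments in a GD2-dependent way, and that attaching the drug does not appreciably change accumulation over 24 hours at 5 µg/mL.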